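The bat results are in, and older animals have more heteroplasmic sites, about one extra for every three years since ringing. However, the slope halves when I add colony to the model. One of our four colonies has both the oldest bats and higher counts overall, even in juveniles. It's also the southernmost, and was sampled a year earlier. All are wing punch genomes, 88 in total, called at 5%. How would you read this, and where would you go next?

I would take the adjusted slope, about one extra site per six years, as your best estimate. The original mixed ageing with a colony difference, and the high counts in juveniles show that this difference isn't just accumulated age. If the adjusted confidence interval spans zero, the age effect is unresolved. Latitude can't be separated from sampling year or anything else peculiar to that colony.

I would check four explanations for its higher counts, in this order:

- A batch effect is my first suspect, since the earlier samples may have been stored or processed differently. Look for calls just above 5%, lower depth, strand bias or excess G to T changes. Extra alleles matching other bats suggest contamination. Recall at equal depth, at both 5% and 10%, and drop contaminated samples.
- The southern bats may belong to a maternal lineage distant from your reference, which can inflate counts despite high depth and stricter thresholds. Check a coding-region tree. If it splits deeply, map every bat to a reference from each lineage. Fewer calls for each lineage on its own reference indicates bias, so use those matched counts before excluding bats or modelling.
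- Nuclear copies of mitochondrial DNA may be showing through if those punches contain less mitochondrial DNA. The same clustered sites would recur, with fractions rising as the ratio of mitochondrial to nuclear depth falls. Align to both genomes together and mask those sites.
- Inherited heteroplasmy is plausible because females of many species stay in their natal colony. Shared sites would follow maternal haplotype, regardless of that ratio, but reference artifacts also follow haplotype, so exclude those first. If the sites hold up, account for matriline and analyse private variants separately, as they better reflect mutations acquired with age.

The quickest way to narrow these down is a heatmap of allele fractions by site and bat, ordered by colony and haplotype.

Then fit a negative binomial model with age, depth and colony, keeping colony fixed because four is too few to estimate a random effect well. Plot each colony's slope and refit without the southern one. Bats ringed as adults have only minimum ages, so also try known-age animals alone.

If doubt remains, re-extract about a dozen across colonies in one batch and sequence long-range amplicons. Next season, sample all four colonies together and prioritise recaptures, since change within individuals is the most direct test of ageing, though it will take several years to show.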